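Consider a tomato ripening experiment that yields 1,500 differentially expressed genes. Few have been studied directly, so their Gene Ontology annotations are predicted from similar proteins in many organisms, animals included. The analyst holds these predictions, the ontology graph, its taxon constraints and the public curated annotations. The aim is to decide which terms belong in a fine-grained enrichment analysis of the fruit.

Two separate activities produce these data. Editors define and constrain terms, sometimes with animals in mind. Curators attach genes to whichever specific term fits an experiment. A valid plant term t can therefore lie beneath, or regulate, a term f that is forbidden in plants. Deleting f and its dependents deletes t, so exclusion cannot safely be propagated downward. The construction must begin at t.

Let E be the experimentally supported terms. Any one species has been studied patchily, so E must span all green plants. Let P be the terms constrained to plants only, which need no annotation to qualify. The candidate set is

A = E ∪ P ∪ ancestors(E ∪ P),

with the source of each ancestor recorded.

If F contains the terms violating constraints, A ∩ F contains the disagreements. Its size has to be counted for each release. Either side could be wrong, so each member requires inspection of its annotations. Preserve actual plant processes, and cross-organism effects where pertinent. Remove records that appear computational despite manual codes, then derive E and A again.

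Because t brings f with it, A will contain some animal ancestors. Masking them in results, or limiting traversal to "is a" and "part of", is reasonable but has not been evaluated.

Next, a prediction p implies its more general ancestors, which may hold even when p cannot. For p outside A, therefore, substitute the first member of A reached on every upward path. There may be several, all provisional, and p stays on file.

Finally, A can err in either direction. Defend every experimental annotation excluded, follow each remaining animal term back to its source, and search outside A for valid unannotated functions to add. Since A depends on E, poorly studied clades get poor coverage. Nothing in this argument establishes greater accuracy, which needs testing against experimental annotations kept out of E.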